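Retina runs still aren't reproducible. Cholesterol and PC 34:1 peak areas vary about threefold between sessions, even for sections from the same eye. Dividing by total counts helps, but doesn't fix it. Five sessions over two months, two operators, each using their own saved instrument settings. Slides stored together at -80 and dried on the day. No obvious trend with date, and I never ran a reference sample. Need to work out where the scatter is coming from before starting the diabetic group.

My best bet is the two sets of saved settings, since normalising won't remove differences in fragmentation or detector response.

- I'll first plot the existing data by operator and compare beam current, dose, analyser tuning and charge compensation.
- Next I'll have both operators run adjacent sections with both settings on one day, showing whether scatter follows the settings or the person.
- If neither explains it, I'll test drying and time under vacuum, especially if cholesterol moves independently of PC. I'll also match retinal layers and sum the PC adducts.

From now on, I'll use one settings file, warm slides sealed, fix the drying time and include a homogenate reference section in every session. Once three sessions agree within about 20%, I'll start, running diabetics and controls together.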